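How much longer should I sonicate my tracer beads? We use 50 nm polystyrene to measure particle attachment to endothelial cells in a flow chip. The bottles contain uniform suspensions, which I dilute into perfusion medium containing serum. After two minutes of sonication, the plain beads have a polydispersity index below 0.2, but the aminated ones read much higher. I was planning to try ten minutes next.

**Accepted answer:** Try zero minutes first. With serum present, sonication can turn well-dispersed aminated polystyrene into aggregates, although plain beads tolerate it. Those aggregates could reach the channel wall differently and distort your attachment comparison.

Make sure the bottle is still good by sizing a sample in water, looking for polydispersity below about 0.08. Now prepare one tube in perfusion medium and share it between two vials. Give one only a vortex and the other your current sonication. Run both right away, plus the medium itself.

A narrow vortexed sample beside a broad sonicated one tells you to skip sonication, even if the zeta potential is nearly neutral. Two broad samples send you back to the medium, concentration or stock. Aim for a repeatable bead-sized peak and polydispersity near 0.2 or lower for both tracers, using the least agitation each needs. Electron microscopy should show mainly singles.

Load freshly mixed beads and sample the reservoir afterward for gradual clustering. This behavior hasn't been established broadly, so rerun the two vials if you change products.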